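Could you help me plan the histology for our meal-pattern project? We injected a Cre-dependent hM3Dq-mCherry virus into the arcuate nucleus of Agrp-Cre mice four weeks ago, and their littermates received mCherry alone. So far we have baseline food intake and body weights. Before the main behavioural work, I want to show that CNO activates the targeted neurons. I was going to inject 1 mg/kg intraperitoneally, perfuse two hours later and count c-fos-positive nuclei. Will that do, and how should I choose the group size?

Yes, count c-fos as you planned. That marker can mislead when AgRP neurons carry a Gs-coupled DREADD, which can phosphorylate CREB and drive days of feeding without detectably inducing c-fos. Such experiments need phosphorylated CREB (pCREB) as their endpoint. Your receptor, hM3Dq, couples to Gq. It depolarizes these neurons and induces c-fos, while pCREB may show no detectable rise.

1. Randomly assign the hM3Dq mice to CNO or saline, and give CNO to the mCherry-only littermates. These controls account for the injection itself and for drug effects that do not require the receptor.
2. Use freely fed animals early in the light phase, because hunger activates AgRP neurons and would raise your baseline. Accustom the mice to handling beforehand.
3. Keep your dose and two-hour interval. Remove food from every cage at injection so that the groups do not differ in what they eat before perfusion.
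4. Immunostain matched arcuate sections for c-fos and mCherry, processing all groups together. Check the injection sites, and base any exclusions on targeting rules written in advance.
5. Count blind to treatment. For each mouse, calculate 100 × (cells positive for both c-fos and mCherry) / (mCherry-positive cells). Each animal contributes one value, however many sections you count.
6. Use a small pilot to estimate the CNO-minus-saline difference in that percentage, Δ, and the standard deviation between mice, σ. About 16(σ/Δ)² + 1 mice per group, rounded up, gives 80% power at two-sided α = 0.05. Expect a difference of tens of percentage points, so modest groups should suffice, and allow spares for missed injections.
7. Report the difference from each control group with its confidence interval.

A clear c-fos increase over both controls confirms activation. In your behavioural cohort, you should also see vigorous feeding soon after CNO, subsiding within about a day.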